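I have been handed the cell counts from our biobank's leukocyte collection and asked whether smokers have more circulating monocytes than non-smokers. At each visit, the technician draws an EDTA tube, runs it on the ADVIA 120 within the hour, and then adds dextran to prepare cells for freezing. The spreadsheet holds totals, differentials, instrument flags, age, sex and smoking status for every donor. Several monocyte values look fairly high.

Seeing dextran and an ADVIA together makes me check the order of events. Isolation causes neutrophils to release myeloperoxidase, and this instrument can then mistake the weakly stained ones for monocytes. Had these numbers come from the finished suspensions, I would keep the baso-channel totals and need a cytospin or flow cytometry for the cell types.

But the technician runs the tube before adding dextran. The instrument saw fresh, unprocessed blood, and nothing done afterwards can alter that reading. My question also concerns circulating cells, so whole blood is the right material.

I will therefore use the differentials as reported. I will confirm that daily quality control passed and handle flagged samples under the usual smear review rules. For each donor, the absolute monocyte count is the total leukocyte count multiplied by the monocyte fraction. I will plot those counts, take logarithms if they are skewed, and estimate the difference between smokers and non-smokers with adjustment for age and sex. The high values stay in unless routine review finds a fault.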